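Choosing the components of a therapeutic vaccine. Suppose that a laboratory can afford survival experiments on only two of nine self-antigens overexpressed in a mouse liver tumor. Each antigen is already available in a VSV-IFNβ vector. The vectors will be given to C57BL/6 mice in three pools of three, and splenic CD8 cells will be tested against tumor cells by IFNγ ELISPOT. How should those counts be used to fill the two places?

The shortlist depends on when the spleens are taken. Antiviral kinetics suggest day 10, but a CD8 response to a tumor self-antigen can take weeks to develop. At the one-third dose used in a pool, it can lie at background on day 10 and be detectable on day 30, so an early ranking may exclude an immunogenic antigen. This pattern is known for one antigen, Lcn2, in this system.

Schedule the deciding harvest about 30 days after the last dose. Give 3 × 10^6 pfu of each vector, with an irrelevant-antigen control matched for total dose and harvest date. Treat early enough for controls to survive, and record deaths, since sampling only survivors can inflate responses.

After a 48-hour ELISPOT, calculate net spots per million as (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. Keep pools that exceed the control, using candidate peptides to identify the responsible antigens. Retest negative candidates singly at 10^7 pfu before excluding them.

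Immunogenicity does not guarantee protection. Choose the two antigens from the late counts and retests, and let the survival experiments judge their benefit.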